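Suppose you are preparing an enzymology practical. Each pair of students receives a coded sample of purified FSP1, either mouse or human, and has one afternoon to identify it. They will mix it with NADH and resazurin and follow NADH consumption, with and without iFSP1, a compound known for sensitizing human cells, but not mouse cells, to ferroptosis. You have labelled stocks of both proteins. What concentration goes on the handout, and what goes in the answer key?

You might choose 30 μM and write "mouse is unaffected." But that expectation comes from cells. Purified mouse enzyme would lose about two thirds of its activity, because its IC50 is around 13 μM, compared with 0.33 μM for human. Aim for the geometric mean, the square root of their product, which is about 2 μM. There, mouse keeps most of its activity and human loses most. These estimates come from one laboratory, so first titrate both stocks under the exact classroom conditions, and let repeated curves set your dose and answer ranges.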